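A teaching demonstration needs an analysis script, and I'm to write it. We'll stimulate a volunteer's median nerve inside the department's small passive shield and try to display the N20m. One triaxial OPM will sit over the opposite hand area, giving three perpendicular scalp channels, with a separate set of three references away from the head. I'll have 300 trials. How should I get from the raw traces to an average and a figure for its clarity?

First I count the scalp channels, because that settles what spatial cleaning is possible. I have three, pointing in independent directions, so ordinary reference regression and averaging are the right approach.

With a dozen or so clustered single-axis sensors in a small passive cylinder, I would also try first-order homogeneous field correction. There it cuts the sensor N20m roughly in half but generally improves signal-to-noise ratio, making a comparison worthwhile. However, it removes three spatial dimensions, and three is all I have. Any reading from one triaxial sensor can be described exactly as a uniform field, so subtracting that field would leave zeros.

My script will notch out the mains, band-pass from 3 to 150 Hz, check for bad channels and regress out the references. It will then epoch and average the trials. For each channel, I'll report |peak mean − baseline mean| / baseline standard deviation, with a 3 ms window at the N20m and a baseline from −0.2 to −0.1 s. I'll show the class those averages and skip the correction.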